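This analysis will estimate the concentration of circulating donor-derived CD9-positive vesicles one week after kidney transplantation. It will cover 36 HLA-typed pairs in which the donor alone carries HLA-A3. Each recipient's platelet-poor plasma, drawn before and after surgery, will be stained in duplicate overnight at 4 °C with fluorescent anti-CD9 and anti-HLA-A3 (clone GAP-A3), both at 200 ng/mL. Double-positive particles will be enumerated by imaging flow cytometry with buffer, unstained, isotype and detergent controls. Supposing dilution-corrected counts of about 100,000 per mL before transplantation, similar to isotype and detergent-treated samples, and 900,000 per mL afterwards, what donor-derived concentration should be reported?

My first question is whether anti-HLA-A3 could be labelling the recipients' own HLA variants. Those variants were also present before surgery, when counts matched the isotype and detergent backgrounds. Surgery could increase vesicle release, but an undetectable contribution would have to grow to eight times the entire background, which seems unlikely.

Could the antibody run out? At 200 ng/mL, I have about 1.3 nM IgG, or 8 × 10^11 molecules per mL. Even a rough 10^8 CD9 vesicles per mL with 100 sites each would consume only about 1%. Donor vesicles need far less, and overnight incubation allows ample binding time.

I also consider how little volume is imaged. If a run examines roughly 0.02 µL of original plasma, I would see about 18 events against two background events. That makes individual values noisy, but a ninefold rise across 36 pairs should be clear.

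I would subtract the 100,000 per mL background and report about 800,000 detectable donor-derived CD9-positive vesicles per mL of plasma at one week. The counts are already dilution-corrected, and the figure covers vesicles carrying enough of both markers to be detected.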